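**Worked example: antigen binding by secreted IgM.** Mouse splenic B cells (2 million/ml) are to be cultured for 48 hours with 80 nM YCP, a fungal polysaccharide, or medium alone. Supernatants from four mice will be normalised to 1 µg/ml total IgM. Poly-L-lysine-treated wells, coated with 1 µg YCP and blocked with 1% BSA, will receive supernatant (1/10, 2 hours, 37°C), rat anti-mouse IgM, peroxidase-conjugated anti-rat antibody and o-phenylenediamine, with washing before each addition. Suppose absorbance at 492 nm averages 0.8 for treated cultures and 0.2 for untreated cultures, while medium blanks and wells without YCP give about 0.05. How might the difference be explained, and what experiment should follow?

Let's follow an IgM molecule from the culture to the plate. It sits stably in the medium, is brought to 1 µg/ml and then diluted to 100 ng/ml. For two hours it can attach to immobilised YCP, and if it stays unbound it is washed away before any detecting antibody arrives. Could excess antibody make the untreated samples read falsely low? A hook effect needs surplus IgM to soak up the detector or crowd the surface. We have washed away the surplus, and both groups have the same modest concentration, so we can dismiss that.

In treated cultures, our IgM also travels with leftover YCP, at up to 8 nM after dilution. That could occupy its binding sites, but would lower the treated signal. Alternatively, YCP could bridge IgM to the poly-L-lysine, but then wells without YCP should light up, and they stay at 0.05. Carryover is therefore an unlikely source of the increase.

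Now we go back to the cell that secreted it, and ask whether we might mistake broad activation for a specific response. Forty-eight hours is little time for rare YCP-specific clones to expand and dominate. It is enough for marginal zone and B-1 cells to respond to innate signals and release IgM that is often polyreactive. Recruiting these cells would change the mixture of antibodies, a difference that survives normalising total IgM.

We therefore read this as a real increase in YCP binding per unit of IgM, about fivefold in background-subtracted signal. The likeliest explanation is polyclonal activation favouring natural, polyreactive antibodies, although this assay cannot establish specificity. Next we should titrate the IgM-matched supernatants against YCP and unrelated antigens such as DNA, insulin and another polysaccharide, with soluble competitors and an LPS-stimulated culture for comparison. Broad, cross-inhibitable binding that LPS also induces would support polyreactivity, whereas binding confined to YCP and blocked only by YCP would support a selective response.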